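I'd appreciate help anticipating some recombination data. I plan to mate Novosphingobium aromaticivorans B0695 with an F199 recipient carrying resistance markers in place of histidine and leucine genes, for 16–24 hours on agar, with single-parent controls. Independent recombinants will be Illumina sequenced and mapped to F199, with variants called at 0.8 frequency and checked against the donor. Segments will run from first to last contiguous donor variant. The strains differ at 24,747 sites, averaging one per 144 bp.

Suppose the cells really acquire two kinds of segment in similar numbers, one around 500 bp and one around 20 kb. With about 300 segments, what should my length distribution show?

You should expect two well-separated peaks on a logarithmic length axis, with roughly 150 segments near 20 kb and somewhat fewer at a few hundred base pairs.

Measuring between the outermost donor variants trims each segment by about one variant spacing at each end, or roughly 290 bp altogether. That is negligible for a 20 kb segment, which carries about 140 variants. A 500 bp segment carries only three or four, so it will typically measure 200 to 300 bp. With randomly spaced variants, about 3% of short segments would be invisible and about 11% would appear as single sites. Clustering would raise those losses.

Could the same trimming make long segments look tiny and manufacture a short class? A 20 kb segment would need more than 19 kb free of variants, apart from one small cluster, where the average stretch holds well over a hundred. That could happen occasionally in a nearly identical region, but about half your events would have to land in such places to create this peak. Uneven spacing is much more likely to add a thin tail below the long peak, and the roughly 80-fold gap between the measured classes leaves plenty of room for that.

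The bimodal expectation therefore holds. Plot log length, and you should see a long class close to its true size and a distinct short class at about half its true size.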